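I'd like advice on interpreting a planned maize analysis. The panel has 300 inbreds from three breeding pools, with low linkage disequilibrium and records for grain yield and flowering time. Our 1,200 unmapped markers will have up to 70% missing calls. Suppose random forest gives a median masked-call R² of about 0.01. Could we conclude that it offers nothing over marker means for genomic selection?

Consider what that number summarises. It describes how well a typical variable is reconstructed alone, while your conclusion concerns a model that draws on all of them jointly. Whenever many small contributions are combined, the typical one can look negligible although the total is useful.

For you, the total is information about which inbreds are related. Faint signals probably build up across markers, and errors common to relatives may contribute as well, though the mechanism remains open. Mean filling instead moves each inbred toward the centre of the panel. Your inference would therefore risk understating the forest's value, and might persuade readers to give up accuracy too.

You could conclude that genotypes are poorly recovered at the typical marker, as expected with low linkage disequilibrium. You could not conclude that imputation is useless for selection. Heavy missingness tends to bring both the worst recovery and the greatest predictive advantage over means.

To answer your question, impute all 300 inbreds without their phenotypes, retain continuous values, and fit the same prediction model to forest-filled and mean-filled data. Use matching folds and repeat the partitioning. Assess yield and flowering time separately, as one may benefit and the other not, and check accuracy within each breeding pool. Report that the forest offers no detectable benefit only for a trait where it fails to beat means in that comparison.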